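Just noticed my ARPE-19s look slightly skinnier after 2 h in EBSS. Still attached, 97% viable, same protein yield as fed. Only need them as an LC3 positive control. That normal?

Yes, that's normal. Cells often look a little thinner or more retracted after 2 h in EBSS, as they respond to losing serum and amino acids. With good attachment, 97% viability and the same protein yield as fed cells, there's nothing to fix, so go ahead and use them.

For a dependable LC3 positive control, include a well with 100 nM bafilomycin A1 for those same 2 h, if you haven't already. Starvation speeds up both the formation and the degradation of LC3-II, so EBSS alone can give a surprisingly modest band. Chloroquine at 50 µM also works. If you've already harvested, just run what you have beside the fed lysate, since it may be plenty.

For a blot, load 15 to 20 µg on a 15% or 4 to 20% gel and transfer to 0.2 µm PVDF, keeping the dye front on the gel. Expect LC3-I at about 16 to 18 kDa and LC3-II at about 14 to 16 kDa. Boil the lysate in sample buffer and store single-use aliquots at −80 °C, because LC3 tolerates repeated thawing poorly.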